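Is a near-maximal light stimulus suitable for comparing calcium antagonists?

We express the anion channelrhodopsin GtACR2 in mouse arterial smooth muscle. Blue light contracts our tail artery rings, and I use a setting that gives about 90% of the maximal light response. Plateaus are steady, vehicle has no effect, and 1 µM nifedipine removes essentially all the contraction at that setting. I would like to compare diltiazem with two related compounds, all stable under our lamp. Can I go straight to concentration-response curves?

Yes, your setting is suitable. Near-maximal light causes trouble with cation-conducting opsins such as ChR2(H134R). When driven hard, ChR2 appears to pass enough calcium to contract an artery even with its L-type channels blocked, and it can raise intracellular pH as well. People using it need to compare intensity curves with and without saturating nifedipine, then stay in the dim range where the drug eliminates the response.

GtACR2 conducts anions. It depolarizes smooth muscle by letting chloride out, and its pore offers calcium no way around the native channels. The complete nifedipine block at your working intensity agrees with that, so you have no reason to give up force by dimming the lamp.

Record a reference contraction, equilibrate each drug concentration, and repeat the same illumination. Calculate inhibition as 1 − T(drug)/T(reference), using tension above baseline, and fit a Hill curve for each compound. Keep vehicle and nifedipine rings running alongside. As with any tension assay, you will need calcium current recordings to establish that the new compounds act on the channel itself.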